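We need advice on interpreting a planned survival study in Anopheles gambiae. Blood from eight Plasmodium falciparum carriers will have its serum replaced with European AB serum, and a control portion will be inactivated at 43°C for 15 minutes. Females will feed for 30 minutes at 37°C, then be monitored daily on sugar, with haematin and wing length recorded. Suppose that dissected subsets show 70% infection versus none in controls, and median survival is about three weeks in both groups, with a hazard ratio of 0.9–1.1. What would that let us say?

Only the control blood is heated, so the question is whether poorer control meals could hide a cost of infection. Heating would have to shorten control survival by about as much as the parasite shortens it in the exposed group. That is unlikely here. Fifteen minutes at 43°C disables gametocytes but is too mild to appreciably denature haemoglobin or serum proteins. Both groups receive the same donors' cells and replacement serum, feed at 37°C, and then live on sugar for weeks. Your haematin measurements will also show whether meal sizes were comparable, with wing length accounting for body size.

With 70% infection versus none, you have a strong contrast, and the uninfected 30% would dilute a real effect only modestly. You could therefore say that infection with these natural P. falciparum isolates had no detectable effect on An. gambiae survival under your sugar-fed laboratory conditions. If 0.9–1.1 is the confidence interval, accounting for donor, it argues against a change in daily mortality of more than about 10% from taking an infectious meal.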